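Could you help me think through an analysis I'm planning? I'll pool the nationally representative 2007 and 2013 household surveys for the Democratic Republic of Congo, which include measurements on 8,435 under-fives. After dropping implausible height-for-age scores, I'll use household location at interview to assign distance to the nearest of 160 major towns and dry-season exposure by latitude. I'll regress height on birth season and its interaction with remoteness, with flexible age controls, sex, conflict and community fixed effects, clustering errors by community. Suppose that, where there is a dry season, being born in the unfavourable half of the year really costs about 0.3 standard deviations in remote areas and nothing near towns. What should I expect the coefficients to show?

Community fixed effects compare children in the same place who were born in different seasons, while the age controls remove the usual decline in height-for-age over early childhood. Remoteness itself is absorbed by the fixed effects. The season coefficient therefore measures the penalty near towns, and the interaction measures the additional penalty in remote areas.

Location at interview stands in for location around birth, so I would consider whether moves could blur the contrast. Erasing it would take extensive movement between remote and near-town areas, or between climate zones. These children are under five, and local moves usually leave their classification unchanged. As a rough illustration, if a tenth of each group had been born in the other, the interaction would shrink from −0.30 to about −0.24, leaving the same pattern.

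In the dry-season sample, with the unfavourable half-year coded to match each hemisphere, expect a season coefficient near zero and an interaction near −0.3 SD, perhaps slightly smaller in magnitude. Their sum, the total effect for remote children, should also be about −0.3. In the equatorial zone, both should be near zero if birth season has no other effect there.

With several thousand children in the dry-season sample and a height-for-age spread of around 1.6 SD, the interaction's standard error would be roughly 0.1, so an estimate between −0.2 and −0.4 would be quite typical.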